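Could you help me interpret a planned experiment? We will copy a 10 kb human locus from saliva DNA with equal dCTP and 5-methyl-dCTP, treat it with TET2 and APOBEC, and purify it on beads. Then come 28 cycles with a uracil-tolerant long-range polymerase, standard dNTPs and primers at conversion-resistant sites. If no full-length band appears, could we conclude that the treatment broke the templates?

You would be using amplification to judge the integrity of a long molecule whose composition you have just changed. That works only if an intact molecule is sure to amplify. Long, heavily converted DNA can give little or nothing in a routine reaction and yet amplify well in a modified one, for reasons that remain unknown.

Your blank lane would therefore fit usable templates as well as broken ones. Blaming breakage could lead you to discard good material, or to weaken a deamination that needs to be complete.

Put 5-methyl-dCTP into the PCR as well as the first copy. It can rescue converted templates of this length, and it preserves the pattern because it pairs with G. Check that your polymerase incorporates it, and start with 100 µM each of 5-methyl-dCTP and dCTP, plus 200 µM of each other nucleotide. The evidence is qualitative and limited to one region, so run your standard mix alongside, sampling both between 15 and 30 cycles. A full-length band with the additive would show that long templates survived. If both lanes are blank, vary the methylated fraction before blaming the DNA.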